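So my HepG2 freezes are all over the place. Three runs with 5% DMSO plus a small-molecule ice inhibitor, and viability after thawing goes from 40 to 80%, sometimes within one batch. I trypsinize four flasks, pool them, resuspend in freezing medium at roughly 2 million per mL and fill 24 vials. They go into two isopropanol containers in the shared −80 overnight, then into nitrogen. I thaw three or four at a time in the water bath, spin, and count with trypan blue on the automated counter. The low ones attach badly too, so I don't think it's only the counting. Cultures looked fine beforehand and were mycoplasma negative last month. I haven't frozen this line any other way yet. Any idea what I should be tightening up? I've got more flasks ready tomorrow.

I'd tighten vial handling first, especially time spent liquid in DMSO, since variation within a pooled batch must arise during or after filling.

Tomorrow, label tubes beforehand and get a good single-cell suspension, because HepG2 clumps freeze and count unevenly. Resuspend in cold freezing medium with the inhibitor fully dissolved, remix every three or four vials, and start cooling within about 10 minutes. Move the frozen vials on dry ice. Thaw one at a time at 37°C until a sliver of ice remains, immediately add 9 mL of warm medium gradually in a larger tube, and spin at 150 to 200 g for five minutes.

Uneven cooling is next. Start both containers at the same temperature with fresh isopropanol to the line, fill empty slots with vials of medium, and set them apart at the back of the −80, ideally once the day's door traffic is over.

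The third suspect is random nucleation. Vials that supercool deeply form more intracellular ice, which a recrystallization inhibitor doesn't prevent, and 5% DMSO leaves less margin. Freeze eight vials each in your current mix, 5% DMSO alone and 10% DMSO alone, split evenly between containers. Record fill order, position and thaw order, and thaw at least four per condition. Check attachment at 24 hours too, since immediate trypan blue flatters recovery.

If everything tightens up, handling or container setup was the problem. Low vials that cluster by position point to cooling, while poor results only with the inhibitor call for trying lower and higher doses. In that case, also compare cold handling with 5 to 10 minutes at room temperature, each with a DMSO-only control, since some inhibitors may need warmth to enter cells, though that's uncertain for HepG2. Random scatter in both 5% groups suggests nucleation, so try holding vials at about −5°C and seeding them with nitrogen-chilled forceps against the wall before cooling further. Meanwhile, use the 10% DMSO vials, made in complete medium with 10 to 20% serum, as your working stocks.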